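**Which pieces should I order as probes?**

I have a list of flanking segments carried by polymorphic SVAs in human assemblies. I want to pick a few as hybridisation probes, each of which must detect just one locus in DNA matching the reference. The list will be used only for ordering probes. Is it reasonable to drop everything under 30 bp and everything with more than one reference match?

Yes. Those filters cause trouble when you count transductions or trace their sources, because real ones in such assemblies can be as short as 9 bp or match several loci. Your probes, however, must each detect a single locus. A tiny segment cannot give that specificity, and a multi-copy segment will bind its other copies even if you work out which was the original. Rescuing either would give you nothing usable. Keep both filters, apply your usual checks for probe length, melting temperature and repeats, and order from the segments that pass.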